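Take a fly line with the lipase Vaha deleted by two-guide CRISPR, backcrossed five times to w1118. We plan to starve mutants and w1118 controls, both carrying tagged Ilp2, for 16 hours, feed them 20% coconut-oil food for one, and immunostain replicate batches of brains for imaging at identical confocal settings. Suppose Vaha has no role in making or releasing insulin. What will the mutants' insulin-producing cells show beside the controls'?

I start with what the stain measures, which is the Ilp2 stored in the cells at fixation. Sixteen hours of starvation should let it accumulate, and refeeding should release some. If Vaha plays no part in production or release, directly or through the response to dietary fat, both genotypes should fill and empty alike.

Could something other than the deletion separate them? Cas9 may have cut elsewhere, and the injected stock will have carried its own variants. Five backcrosses leave roughly 3% of the unlinked donor genome, although a stretch of very roughly 20 centimorgans on either side of the deletion will persist. To change my prediction, a surviving variant would have to shift Ilp2 storage or secretion enough to show above the considerable variation between brains. Off-target mutations are uncommon in flies with reasonably chosen guides, and one would have to arise, survive the crosses and affect this particular process. Linked background variation is somewhat more plausible, but I have no reason to expect a large effect from it, or one in a particular direction. Comparing against the backcross parent is the appropriate control.

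I also consider the tag, since unequal copy numbers would change brightness without any change in physiology. Both groups carry it, though, and nothing suggests that they differ in dose, so I would simply confirm matching copy number when building the stocks.

I expect the mutants' insulin-producing cells to look essentially like the controls', with similar tagged Ilp2 intensity and distribution after the hour of coconut-oil food and no excess retention. Whatever fall from the starved level occurs should be about the same in both. A reproducible difference would be a surprise, and only then would I turn to a rescue or an independent allele to find its cause.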